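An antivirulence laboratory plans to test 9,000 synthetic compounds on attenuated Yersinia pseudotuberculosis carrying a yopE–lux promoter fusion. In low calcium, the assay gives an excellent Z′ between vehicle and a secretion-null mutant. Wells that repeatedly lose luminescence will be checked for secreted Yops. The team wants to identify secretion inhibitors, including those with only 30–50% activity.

1. Does that Z′ show that the plan meets its goal?

No, it shows only that complete inhibition is detectable. Dimming depends on feedback that seems to need approximately 70% blockade, so weaker inhibitors can escape even lenient cutoffs.

2. What should change?

Measure secretion for all 9,000 compounds, using nitrocefin to detect YopM–β-lactamase in supernatants. Score density-adjusted inhibition as (vehicle − compound)/(vehicle − null), and pursue reproducible hits even when luminescence is normal.

3. What could justify the original plan?

The feedback threshold is tentative. Luminescence would suffice if titrations, including a partial inhibitor, showed it tracking modest losses on gels.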